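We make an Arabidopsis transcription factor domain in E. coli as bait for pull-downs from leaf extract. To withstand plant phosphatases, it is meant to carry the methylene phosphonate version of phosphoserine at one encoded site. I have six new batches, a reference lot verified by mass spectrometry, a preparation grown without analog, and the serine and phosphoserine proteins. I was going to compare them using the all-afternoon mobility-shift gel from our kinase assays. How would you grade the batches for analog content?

Use Phos-tag, but stop much earlier than you do for kinase assays. Those runs are timed to pull phosphoserine away from serine. The phosphonate protein can be retarded far more than either, whatever its pKa might lead you to predict, and by the end of the afternoon its band may be too diffuse to measure. You could reject a good batch.

First, run the reference lot with the serine and phosphoserine proteins, trying 100–120 minutes at 25 mA on an 8% gel. This also tests the band order, which has not been established for proteins in general. Settle on the briefest run that leaves the reference sharp and distinct. The other two can share a band.

Next, run all six batches that way with the controls, and blot the resolving gel from top to bottom. Count a slow band as analog only if it matches the reference and is missing from the analog-free preparation. Grade each batch by slow / (slow + fast) intensity. Finally, make sure the pair collapses into one band on plain SDS-PAGE.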